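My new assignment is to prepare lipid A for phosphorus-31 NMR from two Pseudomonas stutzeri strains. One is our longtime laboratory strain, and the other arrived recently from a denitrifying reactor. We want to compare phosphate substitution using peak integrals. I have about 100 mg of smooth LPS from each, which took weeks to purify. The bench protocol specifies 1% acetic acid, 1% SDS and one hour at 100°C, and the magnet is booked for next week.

If I rushed both batches through, I could report integrals for the reactor strain that describe only its most easily released lipid A. Whatever stayed attached to polysaccharide could be lost during cleanup, and extra scans would just sharpen a biased answer. The bond lies in a conserved region, but a close relative can still need around four times the acid, SDS and time. Evidence on the frequency and cause is slight, so I need to look for myself. I will set aside spare LPS and two days.

I will begin with a small standard hydrolysis of both, using our old strain as the positive control. On silver-stained SDS-PAGE, I will compare equal amounts before and after treatment, with a further lane of starting material diluted tenfold. I want the O-antigen ladder gone, or at least dimmer than the dilution, which suggests about nine tenths has cleaved. That gel decides what happens to the bulk, and if it is clear I can simply proceed.

If the reactor strain keeps its ladder, I will double the acid and SDS to 2%, hold it at 100°C, and pull aliquots each hour for about four hours. Should those still show a ladder, I will repeat at 4% of each. The bulk then gets the mildest successful treatment, while the old strain keeps the bench protocol.

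Escalating also commits me to a cross-check. I will need an independent LPS preparation, heated in 6% acetic acid at 100°C for 1.5 to 4 hours, to see whether its spectrum matches.

Both treatments might remove the very groups I am measuring. I will therefore give some old-strain LPS the stronger treatment too, and compare small portions by mass spectrometry for losses of 80 Da (phosphate), 131 Da (aminoarabinose) or acyl chains. Each set of integrals will be reported with its hydrolysis conditions.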